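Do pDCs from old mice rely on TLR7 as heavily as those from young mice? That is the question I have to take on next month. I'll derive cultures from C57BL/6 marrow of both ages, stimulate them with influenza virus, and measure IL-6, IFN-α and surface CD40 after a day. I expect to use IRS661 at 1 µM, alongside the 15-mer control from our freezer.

The freezer control is the weak point. In C57BL/6 cultures, that dose of the 15-mer drives substantial IL-6 and moderate IFN-α with no virus present, and it pushes virus-induced IL-6 higher. An apparent age difference in TLR7 dependence could really be a difference in response to my control. Interferon from the virus wells would look reassuring, because the 15-mer does little to it. Buying a fresh tube is no solution, as even endotoxin-free material stimulates, for reasons still unexplained.

I'll order a scrambled IRS661 with a complete phosphorothioate backbone and match it to the inhibitor's molarity. At 1 µM it doesn't disturb either cytokine in virus-stimulated 129S7 cells, though that is no promise for my strain or for wells without virus.

For each age, I need six preliminary conditions: vehicle, 15-mer and scramble, each with and without virus. I'll measure both cytokines and CD40 at 24 hours, watching for decreases as well as increases. If the scramble behaves like vehicle across the board, it goes into the main experiment. Otherwise I'll screen two new scrambles the same way.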